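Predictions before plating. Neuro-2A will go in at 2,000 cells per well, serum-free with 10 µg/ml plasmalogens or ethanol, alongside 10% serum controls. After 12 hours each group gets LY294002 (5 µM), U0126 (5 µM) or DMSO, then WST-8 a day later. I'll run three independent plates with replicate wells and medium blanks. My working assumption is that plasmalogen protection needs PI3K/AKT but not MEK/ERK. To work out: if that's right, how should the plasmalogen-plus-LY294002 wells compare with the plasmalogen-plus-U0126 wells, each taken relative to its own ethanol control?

If this experiment assigned protection to the wrong pathway despite sensible controls, one explanation would be that an inhibitor had suppressed both pathways. That would require substantial cross-inhibition at 5 µM. U0126 blocks MEK well at this dose with little direct effect on PI3K, and LY294002 is not an appreciable MEK inhibitor. Indirect crosstalk exists, but is unlikely to erase the distinction. Retained protection under U0126 would itself argue against LY294002 acting through loss of ERK.

A second unseen step is incomplete blockade. LY294002 inhibits PI3K half-maximally at roughly 1–2 µM in enzyme assays and can need more in cells. Plasmalogens also get a 12-hour head start, and any cells already saved will remain in the count. Both could leave some advantage in the LY294002 wells. However, death from serum withdrawal generally builds over a day or more, so most of it should fall within the inhibitor period. These effects should soften the contrast without reversing it.

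Finally, serum withdrawal plus LY294002 could push both groups down to the blank, making lost protection indistinguishable from an unreadable signal. At this moderate dose, 2,000 plated cells should remain measurable with adequate WST-8 development, and the ethanol-plus-inhibitor wells and blanks will show whether they do.

If the assumption is right, the blank-subtracted plasmalogen-to-ethanol ratio should fall towards 1 with LY294002, perhaps with a small residual benefit. With U0126 it should stay above 1 and close to the ratio with DMSO. The plasmalogen-plus-LY294002 wells should therefore show clearly less relative protection than the plasmalogen-plus-U0126 wells, even if either drug lowers the absolute signal. That pattern would support PI3K dependence, with phospho-AKT and phospho-ERK blots confirming that each drug reached its target.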